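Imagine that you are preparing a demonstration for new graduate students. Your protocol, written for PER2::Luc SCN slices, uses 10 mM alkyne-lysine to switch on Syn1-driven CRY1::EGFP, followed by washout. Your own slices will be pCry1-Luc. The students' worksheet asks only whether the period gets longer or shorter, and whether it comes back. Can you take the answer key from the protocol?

Copy the answer as it stands: the period lengthens, then recovers on washout. Moving between these two lines causes trouble when you borrow the number of hours or the lowest effective dose, since pCry1-Luc can lengthen by about an hour more than PER2::Luc. But look at what the worksheet asks. It wants direction and reversibility, and the lines agree on both, whatever lies behind their difference in magnitude. You need no comparison between lines for that. Set up your usual replicates and vehicle controls, record a baseline, induce, and wash out.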